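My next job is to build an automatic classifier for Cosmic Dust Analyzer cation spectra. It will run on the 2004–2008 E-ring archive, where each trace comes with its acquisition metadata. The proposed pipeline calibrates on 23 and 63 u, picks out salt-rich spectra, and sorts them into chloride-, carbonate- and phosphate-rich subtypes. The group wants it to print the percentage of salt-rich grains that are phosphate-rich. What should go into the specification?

Above all, I need to carry trigger mode through to the output. Most salt-rich spectra in this archive are ion-triggered, yet the recognized phosphate-rich ones are concentrated among impact-triggered recordings. The choice of denominator moves their share nearly threefold. My classifier could show the same association, so it must produce a table of subtype against trigger mode.

Na⁺-triggered traces have no 23 u line, so I need a calibration path that works without it. The phosphate rule will require 125, 165 and 187 u (±1 u) with 63 u, and ask for 23 u only where it was recorded.

The program will print the whole-class share and the fraction p among the N impact-triggered salt-rich spectra, with standard error √[p(1−p)/N]. If the two modes give similar shares with adequate counts, I can lead with the whole-class figure.

If they differ, I have no proof that restricting is more accurate. I'll specify that the summary then shows both values as a range, and that our conclusions must hold at either end.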